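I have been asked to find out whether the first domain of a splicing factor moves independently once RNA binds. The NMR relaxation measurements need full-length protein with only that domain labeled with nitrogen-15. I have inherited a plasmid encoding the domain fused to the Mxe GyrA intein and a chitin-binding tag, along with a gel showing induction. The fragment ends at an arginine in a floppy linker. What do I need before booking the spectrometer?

A junction that cleaves readily with thiol can also hydrolyze inside the cell, and hydrolyzed fragment cannot ligate. My sample therefore depends on fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

Cleavage tables favor Arg, Lys and Gln, but these can cost nearly half the fusion at 25–37 °C. I will end the fragment at a linker glycine instead, introducing one if tolerated. Despite its reputation, Gly should lose less than about a tenth and still release plenty of thioester with concentrated MESNA. I will clone a backup junction too, probably avoiding Gln, which may ligate poorly.

Support for this is narrow, other labs report mixed results, and I cannot say how Ala compares. It also applies only to GyrA in flexible linkers. My check will be an unlabeled culture induced for six hours at 25 °C and run on a thiol-free gel. After dividing each band's intensity by its molecular mass, I calculate loss as free intein/(free intein + fusion). If that is high, I move the junction or try 18 °C. Cooling lowers expression, so intact fusion per liter decides.

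Next I bind to chitin without thiols and cleave for at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. I look for leftover fusion on the beads and for the thioester's extra 124 Da. I would expose the partner's cysteine with a protease, since Ssp DnaB fusions can also cleave in cells.

Before ordering isotope, I will ligate as near 1 mM as solubility permits, recovering unreacted pieces for another round. If the protein is a homodimer, the fully ligated fraction is roughly the efficiency squared. Should soluble fragments keep ligating badly, I can try split-intein trans-splicing in vitro, accepting more linker changes. Finally, I must confirm RNA binding before trusting any dynamics from an altered linker.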